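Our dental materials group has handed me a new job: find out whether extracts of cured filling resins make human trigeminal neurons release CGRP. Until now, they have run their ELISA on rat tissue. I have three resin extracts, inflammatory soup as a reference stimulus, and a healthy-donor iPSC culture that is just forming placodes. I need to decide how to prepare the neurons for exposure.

A CGRP reading arises when peptidergic neurons secrete into the medium, and placode-derived neurons seem to stay peptidergic through a signal from the flat cells around them. My instinct for materials testing would be to isolate the placodes. That would cost them their CGRP, and every resin could then look inert.

So I will move the mixed population as a whole. Near day 15, I will make a gentle single-cell suspension with Accutase and put 200,000 cells/cm² onto Matrigel, counting flat cells too. My medium needs N2, B27 minus vitamin A, 0.2 mM ascorbic acid, 20 ng/mL BDNF and 2 µM forskolin. Exposures will start no earlier than day 55.

This preparation rests on little evidence, and resin testing goes beyond it. I will first require neuronal CGRP staining, release after four hours of 80 mM KCl, and a severalfold increase over vehicle after 24 hours of soup. Forskolin promotes secretion, so every condition gets the same amount. Because the wells are mixed, I cannot assume that an active extract acts directly on neurons.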